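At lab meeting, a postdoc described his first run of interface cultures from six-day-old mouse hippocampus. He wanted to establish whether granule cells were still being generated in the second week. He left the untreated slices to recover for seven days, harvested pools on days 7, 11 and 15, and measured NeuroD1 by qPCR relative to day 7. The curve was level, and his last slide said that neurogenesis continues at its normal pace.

A level curve is also what he could get from slices that had lost about 90% of their neuron production. Whole-slice NeuroD1 can remain near its original abundance through fifteen days of culture, however stage-specific it is in vivo. Maturing cells might fail to turn it off, though that idea is untested.

The essential repair is to switch to DCX, ideally with Hes5. He must also start from freshly cut tissue, since most of the decline is over by day 7. He should pool four to six slices on days 0, 1, 3, 7 and 15, take ΔCt as target minus reference, and report 100 × 2^−(ΔCt − mean day 0 ΔCt). A fall to around half on day 3 and 20–30% afterward is a provisional expectation based on sparse evidence. Actual production falls further.

For confirmation, sister cultures should receive 48 hours of BrdU beginning on day 0 or 7, followed by a 14-day chase. BrdU/Prox1 double-positive cells per dentate area will then show whether his conclusion survives.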